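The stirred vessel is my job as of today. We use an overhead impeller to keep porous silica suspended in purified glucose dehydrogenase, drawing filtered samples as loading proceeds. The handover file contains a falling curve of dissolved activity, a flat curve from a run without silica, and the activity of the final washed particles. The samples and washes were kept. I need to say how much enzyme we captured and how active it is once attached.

Above all, I need protein measurements on those samples. An impeller agitates enzyme with a solid just as a shaker does, so the falling curve could reflect both attachment and inactivation in the liquid. The flat curve cannot separate them, because that run had no silica to do any harm.

I will take the protein charged and subtract what remains in the final liquid, washes and withdrawn samples. Buffer stirred with silica and then filtered will be my blank. I should check the vessel for precipitate too, since my filter would remove it and make it look captured.

Captured mass over charged mass gives yield. Particle activity over the product of captured mass and initial specific activity gives effectiveness. This works because our enzyme is nearly pure.

Relying on the curve might inflate the first figure about twofold and shrink the second to match, though I cannot assume that factor for silica. I will plot dissolved units per milligram against time. Attachment alone should keep that line level, while a decline beyond assay error points to inactivation.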